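A marine ecologist would naturally assume that water sampled by ships warms along with its region. Yet decades of plankton survey records can show cooling in a warming sea. Routes probably shift across temperature gradients larger than the warming itself, so early and late samples describe different waters.

A historian of disease might likewise assume that ancient and modern DNA matching one gum bacterium comes from one species. But an overlooked sister species, more prominent in ancient samples, also matches, and its missing genes mimic evolutionary change. Both investigators risk reporting a substitution as a transformation.

**Exercise**

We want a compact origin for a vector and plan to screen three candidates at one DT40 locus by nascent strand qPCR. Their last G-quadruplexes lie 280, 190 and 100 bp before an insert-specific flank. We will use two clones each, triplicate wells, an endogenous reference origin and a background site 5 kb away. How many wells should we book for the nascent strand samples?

**Solution**

The tempting answer is 54, allowing one test amplicon and two controls. But that test amplicon, like the drifting route or the ambiguous species match, would represent something different each time. It would approach the motifs as the candidates shrank, and we might choose the smallest for strength that it doesn't have.

Nascent strand length doesn't flatten the peak: under 200 bp can make about a twofold difference. There is no general correction factor, so budget for matched distances. Centre three amplicons 50, 140 and 230 bp into the flank, giving each candidate, in order, a reading at 330 bp. Run all three on every clone to compare profiles too. Six preparations, five pairs and three repeats require 90 wells. Book additional plates to calibrate each pair on genomic DNA from the corresponding lines, and compare candidates only where their distances match.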